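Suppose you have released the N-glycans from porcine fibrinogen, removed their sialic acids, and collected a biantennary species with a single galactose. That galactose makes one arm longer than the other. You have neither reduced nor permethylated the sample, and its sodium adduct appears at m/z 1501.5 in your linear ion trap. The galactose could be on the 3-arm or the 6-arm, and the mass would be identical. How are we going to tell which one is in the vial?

We let the branching mannose tell us. Collisions break rings mainly at the reducing sugar, so we must put that mannose at the reducing end, with only the long arm on it.

Begin by isolating the sodium adduct and fragmenting it in helium at 30–40% normalized collision energy. Select the C ion that has lost the core GlcNAc residues. Fragment again, and select the product that has also lost the short arm. Write down that the arm came off last. Now fragment once more and measure the losses of 60, 90 and 120 Da.

Here is the part to remember. A 1→6 linkage has two signatures. If the core came off last, or the residue was never branched, expect 5 : 3.5±1 : 1±0.5. If the 3-arm came off last, expect 4 : 6±1 : 1±0.5. On our route, then, a perfectly pure long 6-arm makes the 90 Da loss the biggest. Pick the tallest peak and you name the wrong arm. Subtract the ordinary pattern and you report an isomer that isn't there. A real 1→3 linkage makes the 90 Da loss at least five times each of the other two.

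Next, test your answer. Go back to the intact glycan, take off the short arm first and the core second, and measure again. With a long 6-arm, the ratio of the 90 Da loss to the 60 Da loss should drop from about 1.5 to about 0.7.

Suspect a mixture if the 90 Da loss overshoots the range for your route without reaching fivefold dominance. Even a good match leaves room for a minor isomer. If porous graphitic carbon gives two peaks, collect each, wait six hours at room temperature, and reinject. Anomers will each regenerate the same pair.

Finally, these ratios are empirical, and the evidence for the route effect is slim. Check both orders with a known standard on your own instrument, and don't assume the numbers carry over to protonated, negative or permethylated ions.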